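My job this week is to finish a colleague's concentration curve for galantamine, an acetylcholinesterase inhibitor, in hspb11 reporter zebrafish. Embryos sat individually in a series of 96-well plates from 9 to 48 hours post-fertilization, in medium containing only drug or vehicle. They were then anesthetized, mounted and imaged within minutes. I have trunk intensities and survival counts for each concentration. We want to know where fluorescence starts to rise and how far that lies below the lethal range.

I should normalize to vehicle and fit the curve as usual. The circumstance that would stop me is anesthesia overlapping the exposure. This reporter seems to follow overactive muscle, so tricaine given alongside an inducer can hide its effect. Here the wells held only medium with drug or vehicle, and an embryo has ample room to twitch in such a well. A few minutes of anesthesia at the end will not remove fluorescent protein already made.

For each concentration, then, I will take average trunk intensity over average vehicle intensity. I will use 1.5-fold as my threshold, provided it clears the scatter among controls, and allow a bell-shaped fit in case the signal drops at the top doses. The first crossing gives the effect concentration, which I can set beside the lethal concentrations estimated from the survival counts.

If the curve never crosses, I will report no induction at that threshold over the tested range, without claiming that movement was unaffected. These plates can be analyzed as they are.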